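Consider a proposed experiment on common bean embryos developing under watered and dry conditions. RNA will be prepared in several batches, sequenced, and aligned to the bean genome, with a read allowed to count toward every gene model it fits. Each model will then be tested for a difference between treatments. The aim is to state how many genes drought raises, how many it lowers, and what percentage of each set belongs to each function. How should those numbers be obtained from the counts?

Begin with what a count represents. Ribosomal DNA (rDNA) occurs in many nearly identical copies, and an annotation may list pieces of it as genes. Let a library contain N reads, of which a fraction f comes from rRNA. If rDNA model i accepts a share a(i) of those reads, its expected count is N × f × a(i).

After scaling for depth, the ratio between treatments is roughly f(dry)/f(watered), because a(i) cancels. Every such model inherits the same ratio, so a single difference can look like many abundant, significant genes moving together. This is the likely explanation for what happens in immature soybean cotyledons aligned to Wm82.a2 with multimapping, where rDNA models can be a quarter to a third of the lower hits. The pattern is not established in bean, but looking is cheap.

Since statistical thresholds cannot distinguish these models, sequence must. Align all hits to known nuclear and organellar rRNAs and examine ambiguous matches. Classify ribosomal protein genes separately, since their transcripts are real mRNAs and can change in the reverse direction.

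Given matches, estimate f for each library as rRNA-matching reads over total reads, with no read counted twice. Graph f by treatment and preparation batch, and investigate outliers. Batch differences within a treatment suggest handling. A treatment difference cannot be assigned to artifact or biology from f alone, so it calls for an independent assay of fresh RNA, extracted from both treatments in parallel with neither poly(A) selection nor rRNA depletion. Where f is uneven, first try excluding the rDNA models, renormalizing and retesting. This removes their hits, although any gain for other genes is unproven.

Finally, let H and L be the original higher and lower totals, containing h and r rDNA models respectively. If h and r are both zero, interpret the list normally. Otherwise, report H and L beside H − h and L − r, and calculate functional percentages from those reduced sets.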